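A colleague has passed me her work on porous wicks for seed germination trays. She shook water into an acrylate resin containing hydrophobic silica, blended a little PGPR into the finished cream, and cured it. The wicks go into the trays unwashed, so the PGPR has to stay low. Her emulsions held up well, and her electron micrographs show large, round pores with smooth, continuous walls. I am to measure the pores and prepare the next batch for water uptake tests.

Walls like these can arise when scant surfactant reaches droplets already shelled in particles, so the pores cure closed. Moving PGPR to the start could cost me the emulsion altogether. Instead I will dilute it with an equal mass of monomer, shake in two of three water portions, add it, and shake in the third. I will keep shaking, since centrifugal mixing may fail with particles. Findings vary across labs and silica may behave differently, so I will try all three timings at one dose and look for windows in fractured wicks.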